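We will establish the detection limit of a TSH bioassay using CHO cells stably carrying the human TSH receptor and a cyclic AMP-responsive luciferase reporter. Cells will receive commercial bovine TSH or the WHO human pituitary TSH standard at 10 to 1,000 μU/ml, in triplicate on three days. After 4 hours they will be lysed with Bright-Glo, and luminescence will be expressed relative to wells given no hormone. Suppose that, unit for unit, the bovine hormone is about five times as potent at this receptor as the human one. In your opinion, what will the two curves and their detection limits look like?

The hormone first has to get from the ampoule to the cells. At 10 μU/ml, human TSH is present at only roughly 1 to 2 ng/ml, so some could be lost to plastic in protein-free diluent. To erase a fivefold advantage, however, the bovine preparation would need to lose about 80% while the human one lost nothing. With ordinary albumin- or serum-containing diluent that is unlikely, as is substantial degradation within four hours.

Once bound, both hormones use the same route through Gs, cyclic AMP and luciferase transcription. Phosphodiesterases remove some messenger and some luciferase turns over, but these losses apply to both. Four hours is enough for reporter to accumulate, and Bright-Glo releases it in the same well. Dividing by the hormone-free signal rescales both curves equally, so the potency difference should reach the final number.

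The remaining question is whether your range brackets both limits. Human TSH at 10 to 1,000 μU/ml will behave like bovine TSH at 2 to 200 μU/ml. Saturation could narrow the gap at the top without affecting detection, but if the lowest bovine dose is already positive, you can only report its limit as 10 μU/ml or below.

I expect two rising, roughly parallel curves on a log concentration axis, with the bovine curve about fivefold, or 0.7 log units, to the left. The bovine response will be higher through most of the range and may start to flatten, while the human response will stay near baseline longer and probably still be climbing at 1,000 μU/ml. With the same threshold, such as the blank mean plus three standard deviations, the human detection limit should be about five times higher, for example 50 μU/ml if the bovine limit is 10. The absolute values depend on your cells and background noise, so report each separately and extend the dilutions downward if 10 μU/ml is clearly detected.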